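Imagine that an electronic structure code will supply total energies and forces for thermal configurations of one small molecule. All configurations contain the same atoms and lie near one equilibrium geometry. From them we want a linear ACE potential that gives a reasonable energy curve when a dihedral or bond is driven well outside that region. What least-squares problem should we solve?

Start with the form of the model:

E(R) = Σ_Z N_Z ε_Z + c·B(R).

Here N_Z counts atoms of element Z, ε_Z is its one-body term, and the basis functions B vanish when all atoms are far apart.

Because composition never changes, the first sum is the same in every configuration. Forces cannot detect it, and energies near equilibrium do not reliably separate it from a nearly constant part of c·B. We therefore have to choose it.

Subtracting the mean sets that sum to the average training energy, which assigns separated atoms the energy of the bound molecule. Setting ε_Z to the isolated-atom energy E0(Z) makes the separated limit correct. This leads to the following steps.

1. Calculate each E0(Z) with the training data's electronic structure settings, and hold it fixed.
2. Form y_i = E_i − Σ_Z N_Z E0(Z) for each configuration i. Do not center y, since that restores the mean reference.
3. With positive weights w_E and w_F, minimize Σ_i [w_E (y_i − c·B_i)² + w_F ‖F_i + ∇(c·B_i)‖²] + λ‖Γc‖². The diagonal matrix Γ estimates each basis function's pth derivative. The energy term is essential, because forces alone ignore the reference.
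4. Find the λ that minimizes held-out force error, then increase it slightly. On ethanol's O–H stretch, this smooths the extrapolation considerably.

Changing the reference changes y, hence c and the curve's shape. Mean referencing gives slightly lower test errors, but produces an unphysical drop along azobenzene's C–N–N–C torsion beyond the data. Isolated-atom referencing stays sensible much further there, and qualitatively reproduces ethanol's stretch. The correct limit may help explain the stretch, but the torsional improvement remains unexplained.

For another molecule, take this as the starting fit and compare about ten reference points along the driven coordinate. If it fails, train on that region and test a fresh scan. Keep the one-body terms at E0(Z) and accept the slightly larger test error.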